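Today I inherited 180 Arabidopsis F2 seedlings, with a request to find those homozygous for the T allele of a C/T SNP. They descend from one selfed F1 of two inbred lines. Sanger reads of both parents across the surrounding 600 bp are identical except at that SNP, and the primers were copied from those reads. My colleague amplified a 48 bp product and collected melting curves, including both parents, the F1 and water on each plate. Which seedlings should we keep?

My first question is whether a heterozygote could pass for TT. With products this short, that can happen when one chromosome carries an extra variant beneath a primer, even at its 5' end. That chromosome starts amplifying late, and the curve drifts toward the homozygote of the better matched allele. It is a concern in diverse material with unknown flanks.

Here the flanks are known. Every copy of this region comes from one of two parents, and their reads agree throughout both primer sites. The primers therefore bind both alleles equally well. Further sequencing or redesign would add nothing, and I can score against the controls as usual.

1. I will confirm that the water wells have no specific product, and set aside seedlings that amplified poorly.
2. I will choose stable regions before and after the melt, normalise the fluorescence, and display the derivative curves alongside.
3. On each plate, I will locate the three references. The parents should each give one main transition, with CC expected to melt above TT, typically by around a degree. The F1 should show an early shoulder, since balanced alleles theoretically reanneal into about half heteroduplexes.
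4. I will assign each seedling to the reference it matches in both shape and position. I will keep the temperature axis unshifted when separating the homozygotes, because their difference lies mainly in position.
5. I will repeat weak or unclear wells, since loading errors and evaporation can happen in any run.
6. I will compare the totals with the expected 1:2:1 ratio, which means about 45 CC, 90 CT and 45 TT, allowing for sampling variation.

The seedlings that match the TT parent are the ones to keep. I will check their tray positions against the plate map and send that list for potting on.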